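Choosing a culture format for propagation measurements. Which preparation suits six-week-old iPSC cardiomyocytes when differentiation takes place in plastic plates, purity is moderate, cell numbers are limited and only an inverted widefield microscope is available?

I would map them undisturbed in their differentiation wells. Replating at six weeks costs cells, and mixed cultures dissociated after roughly day 20 can reform as poorly connected clusters that slow and break waves. Plastic is adequate at low magnification.

1. Choose wells with a continuous beating sheet several millimetres across.
2. Load FluoVolt at 1:1,000 for 20 to 30 minutes. If background is too high, use 2 to 5 µM Cal-520 AM, which is brighter but reports calcium wave propagation.
3. Record in Tyrode's solution at 35 to 37°C, adding 5 to 10 µM blebbistatin if motion interferes.
4. Use a 2× to 4× objective, binning and cropping to approach 500 frames per second. At 20 cm/s, a wave crosses 4 mm in only 20 ms, so check camera speed first.
5. Pace from one edge with a bipolar electrode at about 1 Hz, or just above the spontaneous rate. Field stimulation can activate the whole sheet at once.

Native wells vary in thickness, so use each as its own control where possible.

For comparisons between lines, purify future batches and replate on one fixed day, ideally within days 12 to 18 if purity stays moderate, into small silicone inserts on glass, at roughly 250,000 cells/cm², then mature them there. The window may vary by line, so check conduction against undisturbed wells of the same age. If existing wells are too patchy, dissociate with collagenase followed by TrypLE, enrich, and seed a narrow strip, which gives a long conduction path from few cells. Allow at least ten days, then confirm that wavefronts are unbroken.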